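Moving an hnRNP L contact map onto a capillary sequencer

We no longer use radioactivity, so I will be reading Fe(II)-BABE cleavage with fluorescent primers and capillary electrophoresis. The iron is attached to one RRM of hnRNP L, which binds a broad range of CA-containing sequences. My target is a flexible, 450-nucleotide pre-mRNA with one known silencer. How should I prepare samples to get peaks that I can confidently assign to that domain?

Most people would begin with pure protein and RNA, to avoid scavenging radicals, and inject more sample if the peaks were unconvincing. But hnRNP L can bind and cut at minor sites throughout a naked transcript. Those fragments are made in the tube, so a larger injection raises them too.

Try supplementing the binding mixture with 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Other nuclear proteins probably fill the minor sites, improving contrast even if some radicals are lost. To allow for competition, supply 0.9–1.2 µM conjugate for 0.1 µM RNA.

Incubate at 30°C for 30–45 minutes, chill, and treat with 5 mm fresh ascorbic acid and 0.025% peroxide for 10 minutes on ice. Quench, recover the RNA and extend. Scale traces to invariant peaks, then divide peak areas by those for mock-conjugated cysteine-free protein in matching extract. Values reaching 2 are strong, while 1.2–2 needs replication.

Experience with this is limited, so verify the improvement against extract-free samples at several protein doses.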